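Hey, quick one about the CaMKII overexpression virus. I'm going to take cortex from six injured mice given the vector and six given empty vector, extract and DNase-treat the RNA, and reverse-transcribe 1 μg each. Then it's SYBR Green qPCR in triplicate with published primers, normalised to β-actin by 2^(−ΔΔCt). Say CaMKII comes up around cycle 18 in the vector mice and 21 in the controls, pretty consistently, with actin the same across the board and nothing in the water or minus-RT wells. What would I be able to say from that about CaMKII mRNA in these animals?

You could say that CaMKII mRNA is roughly eightfold higher in the cortex of injured mice given the overexpression vector than in injured mice given empty vector. With actin unchanged, ΔΔCt is 18 − 21 = −3, and 2³ is 8. That assumes near-doubling each cycle; at 90% efficiency it would be about sevenfold, so the conclusion is the same.

SYBR Green does report any double-stranded DNA, so I'd ask whether primer-dimers or an off-target product could make that gap. Dimers usually appear after cycle 30 or so, when template is scarce, and tend to show in the water wells. Your water wells are clean, and cycles 18 and 21 indicate abundant template. An off-target product would have to be very abundant and rise specifically with the CaMKII insert, while any background shared by both groups would shrink the difference. Neither is a credible explanation here, and the routine melt curve should simply show one peak.

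The clean minus-RT wells tell you that you aren't amplifying leftover vector DNA, and the empty-vector group accounts for the injection and the virus itself. If the primers recognise both forms, the figure represents endogenous and introduced transcript together.

Average the triplicates for each mouse, compare the ΔCt values with six animals per group, and report the fold change with its confidence interval. You'd have good evidence that the vector overexpresses CaMKII at the mRNA level.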